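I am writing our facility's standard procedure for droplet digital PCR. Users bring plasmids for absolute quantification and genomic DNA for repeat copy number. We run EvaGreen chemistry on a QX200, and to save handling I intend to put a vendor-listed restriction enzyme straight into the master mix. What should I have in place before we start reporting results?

Your priority is to show that each enzyme cuts in your mix at your working temperature. In QX200 EvaGreen Supermix, HindIII-HF and BamHI-HF can leave DNA mostly uncut at room temperature yet work at 37 °C. ScaI-HF can work unwarmed, although some circles may remain. Uncut repeats share droplets and supercoiled plasmids can amplify poorly, so both should read low. Evidence beyond this formulation is lacking, so test any other mix too.

Select enzymes that spare all amplicons and cut between repeats. For each, prepare duplicate 22 µL reactions containing 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. Give one 15 minutes at room temperature and the other 15 minutes at 37 °C. Compare them on agarose with uncut DNA and a digest in the enzyme's own buffer. Singly cut plasmid should run at full linear length, and genomic DNA should smear.

Write the successful incubation into the procedure ahead of droplet generation, or require separate digestion if neither succeeds. Also verify that warming does not raise blank counts and that copy numbers match a known or predigested sample.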